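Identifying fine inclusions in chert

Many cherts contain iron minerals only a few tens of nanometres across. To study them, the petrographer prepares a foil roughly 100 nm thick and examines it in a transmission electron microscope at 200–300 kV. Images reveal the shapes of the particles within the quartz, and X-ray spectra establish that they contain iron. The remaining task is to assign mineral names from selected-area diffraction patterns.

The customary precaution of minimizing exposure works against this task, because it preserves the host. A typical particle occupies about 1% of the selected volume, so quartz dominates the pattern. Discounting the known quartz reflections is insufficient, since double diffraction adds others at g(mineral) ± g(quartz), where g is a reciprocal lattice vector.

The remedy is selective beam damage, as quartz becomes amorphous faster than enclosed greenalite or siderite. After completing calibration, textural imaging and any valence work, record a reference pattern. Irradiate the entire selected area at ordinary imaging brightness, increasing it gradually if needed without fully focusing the beam. When the quartz gives only a diffuse ring near 4 Å, record the surviving spots, check that they have not moved, and index them using d = 1/|g|.

Greenalite, viewed edge-on, must display its roughly 23 Å superlattice alongside the 7.2 Å basal spacing that it shares with related silicates. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å.

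This difference in sensitivity is known from practice rather than measured thresholds, and should first be checked on an unimportant particle.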